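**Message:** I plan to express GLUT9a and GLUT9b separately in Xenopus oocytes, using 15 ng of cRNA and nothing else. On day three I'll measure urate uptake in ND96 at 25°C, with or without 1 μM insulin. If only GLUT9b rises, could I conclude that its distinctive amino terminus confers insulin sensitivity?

**Reply:** You would be ranking two proteins through a pathway supplied by their host, under one bath condition. When the surroundings keep that pathway's effects small, a capable responder can fall below detection, and the order may hold only in that bath.

ND96's 2 mM K⁺ has this effect, probably by damping signals from the oocyte's insulin receptor. Without K⁺, both isoforms respond, and GLUT9a gives the larger fold change. You would be seeking a sensitivity motif to explain a false negative.

Replace the KCl with NaCl for both the 30-minute insulin pretreatment and the uptake. Run ND96 alongside, with untreated and water-injected controls for each buffer. Then compare absolute increments as well as ratios: without K⁺, GLUT9b's baseline is nearly three times GLUT9a's, so similar gains give quite different fold changes. State the buffer with any ranking.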